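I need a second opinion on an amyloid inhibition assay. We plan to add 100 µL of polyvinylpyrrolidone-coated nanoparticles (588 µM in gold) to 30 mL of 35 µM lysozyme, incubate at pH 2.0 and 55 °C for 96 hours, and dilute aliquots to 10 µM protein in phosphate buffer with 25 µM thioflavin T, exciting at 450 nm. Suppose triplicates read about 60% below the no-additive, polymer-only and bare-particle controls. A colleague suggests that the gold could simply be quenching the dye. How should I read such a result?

The detail that matters is how little gold reaches the cuvette. Adding 100 µL of 588 µM stock to 30 mL gives about 2 µM, and diluting the protein from 35 to 10 µM brings that to about 0.56 µM. This is the concentration of gold atoms, so thioflavin T outnumbers them about 45 to one, and the particles themselves are far scarcer.

Gold can suppress fluorescence by absorbing light or by holding dye close to its surface. Colloidal gold absorbs at roughly a few thousand per molar per centimetre, counted per atom, around these wavelengths. That gives an absorbance of roughly 0.002 in a 1 cm cell, which removes less than 1% of the signal.

Surface quenching falls similarly short. If the particles were 10 nm across, they would be present at roughly 20 pM, with room for something like 10 nM of dye against the 25,000 nM supplied. Particles several times smaller would not close that gap. Nor could they quench most fibril-bound dye by attaching to fibrils, because quenching extends over only nanometres to tens of nanometres, and there would be roughly one particle per half a million protein molecules. Your bare-particle control points the same way, since it contains gold and still reads high, although the arithmetic is the stronger argument because bare particles may aggregate in acid.

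Quenching is therefore not a credible explanation for a 60% drop. Read the result as the coated particles reducing the formation of thioflavin T-positive lysozyme amyloid at 96 hours, an effect that neither the polymer nor the bare particles produce alone. A time course would tell you whether they delay fibril formation or lower its final extent.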